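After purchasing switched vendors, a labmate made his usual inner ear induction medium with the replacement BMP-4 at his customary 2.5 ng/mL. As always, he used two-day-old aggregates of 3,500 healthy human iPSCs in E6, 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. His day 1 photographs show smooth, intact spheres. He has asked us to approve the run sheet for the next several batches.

Reset the dose by finding what gives a day 3 outer epithelium of about 36 µm with the new product. Smooth spheres say little about otic fate. His customary amount would probably suit another healthy line on the old lot, but changing vendor can reportedly alter the requirement by up to sixteenfold.

He should measure the current batch on day 3 and start a series at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. For each dose, he needs day 3 images of about ten aggregates, since the layer may be hidden later. He should average three thickness readings per aggregate, average those by dose, and pick the closest to target. A spread of about 6 µm is normal. Thin layers call for less BMP-4 and thick ones for more.

Because outcomes differ among labs, approval should wait until his day 21 vesicles stain for CDH1, TFAP2A, SOX10, SOX2 and SIX1, with MYO7A checked from day 65. The revised sheet should list the lot and thickness beside the dose.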